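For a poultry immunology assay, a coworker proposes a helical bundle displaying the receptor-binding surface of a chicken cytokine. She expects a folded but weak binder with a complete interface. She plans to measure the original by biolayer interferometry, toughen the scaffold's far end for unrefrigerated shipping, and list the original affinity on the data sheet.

The modified protein needs its own measurement. A distant disulfide, an ordinary way to toughen a scaffold, can increase apparent affinity over tenfold and surpass bonds beside the motif, even when the parent melts near 70°C. This holds for one far-end pair in a designed three-helix bundle, making it worth testing in hers. She should compare the parent with purified monomers carrying single disulfides at varied sites, including a scaffold-only link between the far ends of the motif-bearing helices. She should then ship the tightest sufficiently durable binder and list its solution-confirmed affinity.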